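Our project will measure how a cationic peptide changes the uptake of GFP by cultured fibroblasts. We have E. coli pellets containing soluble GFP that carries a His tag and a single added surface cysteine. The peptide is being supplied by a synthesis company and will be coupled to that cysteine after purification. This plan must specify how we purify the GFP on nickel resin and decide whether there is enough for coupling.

Clarify the lysate and load it promptly onto the nickel column, keeping it cold as usual. Poor capture is a concern when a cationic or amphipathic peptide is expressed as part of the protein. Such fusions can pass through the resin despite being soluble, possibly because the tag is masked, and may benefit from 15–18 hours in 0.2% sarkosyl at room temperature before clarification. Our peptide is attached after purification, so it cannot interfere with capture. That treatment would only add time, detergent removal and an opportunity for proteolysis.

The work will proceed in this order.

1. We will lyse the cells on ice in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. We will centrifuge at 15,000 × g for 45 minutes at 4°C and filter the supernatant through 0.45 µm and 0.22 µm membranes.
3. We will load the equilibrated column straight away, wash until the absorbance settles, and elute with a linear gradient to 500 mM imidazole in the same buffer.
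4. We will run the load, flow-through, wash and eluted fractions on a gel, then pool the cleanest green fractions.
5. We will dialyze the pool into coupling buffer and measure its protein concentration and volume.
6. We will estimate purity by densitometry and calculate GFP yield as total protein multiplied by fractional purity. Dividing by the molar mass gives the moles available.
7. We will check fluorescence per mole and confirm that the cysteine is reduced, removing any reducing agent that would interfere with coupling.

The batch will go forward if it supplies enough GFP for the planned reactions and an uncoupled control, with allowance for handling losses. If it falls short, the saved fractions will show whether expression or recovery needs attention.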